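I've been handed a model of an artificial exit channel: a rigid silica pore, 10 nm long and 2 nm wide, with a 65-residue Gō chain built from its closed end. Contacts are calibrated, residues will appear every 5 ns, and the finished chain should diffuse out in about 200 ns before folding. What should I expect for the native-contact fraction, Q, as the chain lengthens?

My instinct says low and nearly flat. But this is a dead end with a source at the bottom and only one way out. If production there outstrips removal, the local concentration climbs, and things meet simply for lack of room.

My source supplies forty residues in the time that a finished chain takes to leave. So I suspect Q will rise above its slow-growth value, and I could wrongly announce that the pore encourages folding. An excess like this can occur in a ribosome tunnel model, apparently from crowding. Whether it occurs with this pore's shape and friction, and how strongly, I can't know in advance.

The working rule is that fast growth under confinement can manufacture native contacts, so I must give the chain time to travel even though it folds outside. I'll run 40 independent trajectories each at 5, 50 and 500 ns per residue and plot mean Q against length with uncertainties. I'll also repeat the fast and slow settings without the pore, where any excess due to crowding should vanish. The profile I report will come from the shortest interval that matches one ten times longer, and if neither pair agrees, I'll go slower still.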